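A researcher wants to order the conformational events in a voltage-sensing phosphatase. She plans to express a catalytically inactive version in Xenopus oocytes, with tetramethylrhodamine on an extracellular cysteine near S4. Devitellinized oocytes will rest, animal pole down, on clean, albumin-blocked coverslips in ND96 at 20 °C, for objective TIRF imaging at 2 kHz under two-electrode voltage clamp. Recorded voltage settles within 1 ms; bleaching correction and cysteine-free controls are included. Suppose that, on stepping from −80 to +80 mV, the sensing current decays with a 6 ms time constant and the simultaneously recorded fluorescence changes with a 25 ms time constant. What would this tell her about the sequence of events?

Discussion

The tempting inference is that charge moves in 6 ms and a rearrangement near S4 follows in 25 ms. That requires both signals to come from proteins experiencing the same voltage step. The current comes from the whole oocyte, whereas TIRF sees only membrane lying against the glass.

First consider the simpler explanations. Frames arrive every 0.5 ms and the clamp settles within 1 ms, so neither accounts for a 19 ms difference. Bleaching and background labelling are controlled. Depletion of phosphoinositides could produce slow changes with an active phosphatase, but this one is inactive.

Next consider how the imaged membrane charges. Current must travel sideways through the film of saline beneath the oocyte. ND96 has a resistivity near 1 ohm metre, so a 100 nm gap has a sheet resistance around 10 megohms. Assume a contact radius of 300 µm and, allowing for microvilli, a capacitance of 5 µF per square centimetre. The slowest charging time is roughly sheet resistance times specific capacitance times radius squared, divided by six, which gives 8 ms. A 30 nm gap gives about 25 ms, while a micrometre held open by microvilli gives under 1 ms. The sensors' own mobile charge adds further delay.

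The geometry is uncertain, but plausible values cover the entire discrepancy. The voltage electrode would miss this lag because it measures the interior against the bath, and the sensing current would remain fast because most membrane is freely exposed.

The result therefore would not establish a sequence. A slower conformational step is possible, but delayed charging under the oocyte is a substantial risk. Before assigning an order, she should record the same labelled construct by epifluorescence from freely bathed membrane, using the same step. If the 25 ms component persists there, it supports a rearrangement slower than charge movement. If it falls towards 6 ms, the lag arose from contact with the coverslip.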